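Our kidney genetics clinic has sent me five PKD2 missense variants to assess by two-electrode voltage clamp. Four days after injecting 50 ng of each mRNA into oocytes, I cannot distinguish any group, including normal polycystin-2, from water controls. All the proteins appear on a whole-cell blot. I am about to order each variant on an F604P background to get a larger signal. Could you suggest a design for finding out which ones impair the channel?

Normal polycystin-2 can remain electrically undetectable in oocytes through day 5 and still give a usable current on day 7. Your recordings therefore say nothing about the variants yet.

Postpone the order. F604P alters regulation as well as gating, and polycystin-1 can push its current in the opposite direction from wild type, so double mutants could misrepresent your patients' channels.

Inject 90 ng of each existing construct, with enough spare cells to last seven days. Then clamp at −50 mV in buffered 100 mM NaCl without added calcium. Measure at the end of 400 ms pulses spanning −100 to +100 mV in 20 mV increments.

Score variants only when wild type clearly exceeds week-old water controls and is suppressed by an equal amount of dominant-negative D643K mRNA. For weak variants, stain an extracellular tag without permeabilizing, because your blot cannot show surface delivery.

Day 7 is one laboratory's working choice, so verify it with wild type at 30–120 ng on days 5 and 7. Treat the eventual scores as evidence about overexpressed channels, which may behave differently in kidney cilia.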